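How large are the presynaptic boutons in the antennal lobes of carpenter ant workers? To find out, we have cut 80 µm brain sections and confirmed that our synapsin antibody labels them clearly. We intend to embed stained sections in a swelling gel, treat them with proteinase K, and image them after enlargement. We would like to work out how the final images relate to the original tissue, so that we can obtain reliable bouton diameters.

The step that matters most is a second round of primary and secondary antibodies after digestion and before expansion. Its value follows from how the image forms.

Let the initial label concentration be C. Gelation and digestion preserve a fraction s, and stretching each axis by E leaves sC/E³. At E = 3.3, staining once therefore gives only about one thirty-sixth of an already reduced concentration. Restaining adds a term A, giving (sC + A)/E³. It is tempting to set A to zero because proteinase K cuts epitopes, but surviving epitopes or retained primary fragments may still capture antibody. The gain can be substantial and costs at least four days.

Begin by staining for synapsin and nuclei, reserving an unexpanded section from every brain. Anchor overnight in 0.1 mg/ml Acryloyl-X, polymerize at 37 °C for 2–2.5 hours, and digest overnight at room temperature with 8 U/ml proteinase K.

To supply A, remove the protease with PBS and repeat the primary incubation: 1:50 anti-synapsin in PBS with 0.2% Triton X-100 and 2% goat serum, for two days at 4 °C. Wash, then give secondary at 1:250 in PBS with 1% goat serum for another two days at 4 °C. Wash and swell through six 15-minute water changes.

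Lengths scale with E, so divide measured diameters by it. Obtain E per specimen as the ratio of expanded to unexpanded mean nuclear diameter, from ten nuclei of one cell type per section. Check uniformity by registering one nucleus before and after with a similarity transform followed by a B-spline, and inspect staining through the depth.

Evidence for A is only qualitative. Estimate it by comparing background-subtracted intensity times E³ in once-stained, fully restained and secondary-only restained sister gels at matched settings and depths, alongside a never-primary control. Omit restaining if it contributes only background or is unnecessary.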